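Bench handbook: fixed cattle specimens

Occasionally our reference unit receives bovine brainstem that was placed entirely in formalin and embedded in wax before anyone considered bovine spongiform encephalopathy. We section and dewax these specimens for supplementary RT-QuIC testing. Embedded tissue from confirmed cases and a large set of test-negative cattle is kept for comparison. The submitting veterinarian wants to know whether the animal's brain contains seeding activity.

Cut every specimen cleanly, then read it at one dilution validated against many negative cattle.

1. Use separate, unused blades for facing and for sectioning each block, so that earlier specimens cannot seed it.
2. Compare dozens of identically prepared negatives with strong and faint positives at 10⁻² to 10⁻⁸ tissue. At the concentrated end, false signal matters more than inhibition, though its frequency varies between laboratories.
3. Return to step 1 for any reactive negative or questionable submission. Rerunning may eliminate a spontaneous reaction, but prions from the microtome can keep reacting.
4. Only then select the most discriminating dilution. Begin at 10⁻⁴, or one part 10% homogenate in a thousand. This is a human brain setting, so verify your choice on independent bovine blocks.
5. Require two or more of four wells to rise, with mean peak fluorescence beyond the negatives' mean plus five standard deviations. A solitary well is ambiguous, so run another four and interpret the eight together.
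6. Resolve signal seen only at 10⁻² or 10⁻³ by immunohistochemistry, because weak infection and background overlap there.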